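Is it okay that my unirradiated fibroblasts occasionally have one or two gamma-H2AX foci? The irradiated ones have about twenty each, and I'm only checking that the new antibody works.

Yes, that's completely normal. Unirradiated fibroblasts often have a focus or two from replication stress, short telomeres or other everyday damage, and the number tends to creep up with passage. An occasional one or two against about twenty after irradiation is just what you want from a working antibody.

Go ahead and use it at this dilution. Save a pair of control and irradiated images taken at the same exposure, and note the lot number, dose and fixation time so you have something to compare the next vial against.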